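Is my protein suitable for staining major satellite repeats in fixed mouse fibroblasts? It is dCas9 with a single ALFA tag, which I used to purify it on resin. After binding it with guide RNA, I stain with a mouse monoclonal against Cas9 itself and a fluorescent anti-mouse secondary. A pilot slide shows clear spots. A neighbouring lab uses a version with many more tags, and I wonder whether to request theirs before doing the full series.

Keep your protein. Extra ALFA copies help when you detect the tags with an anti-ALFA nanobody-Fc fusion and a secondary antibody. There, six at each terminus give roughly double the brightness of three at each terminus. Your primary antibody recognises Cas9 itself, so additional tags would give it no additional binding sites. Run the series as you ran the pilot, titrate the monoclonal and secondary against a no-guide control, and keep exposure constant across slides. Check that the spots overlap the DAPI-dense chromocentres and disappear when the guide is omitted.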